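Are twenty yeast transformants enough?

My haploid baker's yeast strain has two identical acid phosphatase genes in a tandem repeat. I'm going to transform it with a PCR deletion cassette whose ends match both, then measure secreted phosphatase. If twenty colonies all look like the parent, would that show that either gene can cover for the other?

Counting colonies assumes that both deletions are among them, and your assay cannot tell you that. In pneumococcal tandem duplications with a strongly transcribed junction, every transformant can have the first copy hit and look unchanged. The cause is unknown, so treat this as a possibility to check in yeast.

Genotype about a dozen independent clones with copy-specific and junction PCRs, including a parental control. Keep single deletions that retain the junction. Compare both types if you get them. Otherwise, test the missing copy separately before claiming redundancy.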